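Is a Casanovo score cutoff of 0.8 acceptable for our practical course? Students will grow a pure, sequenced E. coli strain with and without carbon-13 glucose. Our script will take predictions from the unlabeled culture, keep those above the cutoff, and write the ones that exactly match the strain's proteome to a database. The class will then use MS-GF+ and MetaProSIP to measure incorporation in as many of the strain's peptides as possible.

Best answer: Yes, your cutoff is fine, because only exact matches to the strain's proteome enter the database.

Loose cutoffs cause trouble when predictions go straight into the search. In a mock community containing carbon-13-labeled E. coli, a permissive Casanovo database includes non-reference variants with the same mass as reference peptides. These can score higher in MS-GF+ and take over the spectra. For that workflow, keeping only predictions above 0.99 before searching gives about a tenth more labeled reference-matching peptides than 0.95, despite losing some.

Your script already excludes those rivals. Whatever produces a non-reference variant, it fails the exact-match test and never reaches the search engine. A prediction scoring 0.85 that passes the test is still a sequence encoded by your strain. Raising the cutoff would discard such sequences without removing any non-reference competitors, since there are none left to remove.

The class can follow the protocol as you describe it.

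1. Run Casanovo on the unlabeled culture. That meets the requirement for material with at most 5% carbon-13, and avoids the 25–99% range in which de novo sequencing fails.
2. Retain predictions scoring above 0.8.
3. Compare them with the strain's proteome, and write the exact matches to the database, removing duplicates.
4. Search with MS-GF+ at a 1% spectrum-level false discovery rate. The search still needs its normal error control, since a valid sequence can be matched to the wrong spectrum.
5. Give the accepted identifications to MetaProSIP and report incorporation for each peptide.

The third step provides the protection, and it does so because it comes before the search. Non-reference sequences have no opportunity to win a spectrum, so there is nothing of that kind to repair afterward.

Keep the 0.8 cutoff and run the practical with your script as it stands.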